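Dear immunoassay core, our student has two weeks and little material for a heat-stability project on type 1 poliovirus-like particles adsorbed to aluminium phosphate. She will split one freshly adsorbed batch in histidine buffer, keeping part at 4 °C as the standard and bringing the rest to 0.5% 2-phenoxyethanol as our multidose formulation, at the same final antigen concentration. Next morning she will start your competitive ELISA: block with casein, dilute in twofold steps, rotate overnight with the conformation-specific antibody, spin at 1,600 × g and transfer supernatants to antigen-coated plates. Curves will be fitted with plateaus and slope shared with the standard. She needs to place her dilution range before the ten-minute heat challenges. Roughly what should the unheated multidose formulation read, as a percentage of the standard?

We have the same batch at the same antigen concentration in both tubes, so our starting expectation is 100%. To move away from that, we need the preservative either to change the particles overnight or to distort the assay.

Could it damage the epitope? Empty poliovirus capsids can convert from the native to the expanded form more readily than virions do, and a conformation-specific antibody would register that. Phenoxyethanol can also lower the thermal stability of proteins. However, 0.5% is the usual level in inactivated polio vaccines, where native antigenicity survives long refrigerated storage. These particles are not identical to virions, but assuming the formulation also spends the night at 4 °C, we have no good reason to predict a substantial loss. Any destabilisation is more likely to appear during the heat challenges.

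Could it release antigen from the aluminium phosphate? That would matter, because antibody bound to free particles would escape the spin and might affect the plate signal. But phenoxyethanol is small and uncharged, so it should compete poorly for the surface. Casein is a more plausible displacer, and both samples receive it equally. They also share the buffer, the age of adsorption and the spin, so those effects should largely cancel.

Could it interfere with the antibody during the overnight rotation? It starts at a concentration that antibodies generally tolerate and falls with every twofold step, so little effect is likely around the midpoint. Sharing plateaus and slope could hide a difference in curve shape, but with the same antigen and no clear source of interference, parallel curves are a reasonable expectation.

We should therefore plan on about 100% of the standard, with roughly 80 to 120% as a typical allowance for assay scatter. I am fairly confident of that, and she can use the same dilution range for the unheated multidose formulation as for the standard.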